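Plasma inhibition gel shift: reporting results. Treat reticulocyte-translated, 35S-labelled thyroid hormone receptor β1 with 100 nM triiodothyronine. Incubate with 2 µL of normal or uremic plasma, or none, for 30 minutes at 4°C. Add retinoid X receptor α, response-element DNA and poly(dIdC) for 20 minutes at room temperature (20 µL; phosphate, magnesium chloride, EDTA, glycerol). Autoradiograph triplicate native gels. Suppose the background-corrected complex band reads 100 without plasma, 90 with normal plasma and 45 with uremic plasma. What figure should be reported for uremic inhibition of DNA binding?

I first want to know what 2 µL of plasma brings into this reaction. It is a tenth of the final volume, contributing roughly 140 µg of protein, 14 mM sodium and 0.2 mM calcium, against what is probably femtomoles of receptor. That protein and salt could disturb binding or migration, but both plasmas bring broadly similar amounts, and normal plasma costs only 10 units. It is therefore the appropriate reference.

Could the hormone run out? Thyroxine-binding globulin would be roughly 30 nM after dilution, and albumin roughly 60 µM, so plasma could bind much of the triiodothyronine. However, 100 nM is far above the receptor's subnanomolar dissociation constant, and the heterodimer binds DNA with or without hormone. Differences in hormone sequestration cannot plausibly halve this band.

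Could something be destroyed during the incubations? The label is on the receptor, so losing either receptor or DNA would weaken the complex. Magnesium can support plasma nucleases, but they get only 20 minutes at room temperature, diluted tenfold and faced with excess poly(dIdC). Proteases get an additional 30 minutes in the cold, amid abundant plasma inhibitors and competing protein. Normal plasma removes at most about a tenth of the signal by all routes together, so uremic plasma would need several times its degradative activity to explain the result. I see no particular reason to expect that. Urea itself would reach only roughly 2 to 5 mM, far below denaturing levels.

I would report 50% inhibition relative to normal plasma, calculated as 100 × (1 − 45/90). The 55% reduction against no plasma includes the general effect of adding plasma, while 45 is the difference in percentage points on the no-plasma scale. I would give the three readings alongside the 50% figure and specify that it applies to 10% plasma by volume.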